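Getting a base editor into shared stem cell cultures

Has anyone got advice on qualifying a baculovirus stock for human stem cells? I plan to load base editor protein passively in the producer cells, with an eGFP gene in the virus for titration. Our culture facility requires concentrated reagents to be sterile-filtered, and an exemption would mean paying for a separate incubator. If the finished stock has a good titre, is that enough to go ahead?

No, because titre only reports gene delivery. For baculovirus passively loaded with mCherry in Sf21 cells and applied to HEK293T cells, filtering the concentrate severely reduces protein delivery while barely affecting titre. That is untested for base editors, so regard it as a risk for yours.

Since an exemption is expensive, do one comparison outside the shared room. Filter the clarified, dilute harvest through 0.45 µm PVDF, concentrate it aseptically, and filter just half of the concentrate. Give your cells equal, non-saturating volumes of each half. Measure delivered editor, for instance by intracellular staining a few hours later, and read eGFP at 24 hours.

If both signals hold, keep the filter. If they drop equally, keep it and raise the dose to replace the lost virus. The outcome to plan for, by analogy with mCherry, is that editor delivery falls much further than eGFP. On seeing that, get the exemption and use aseptically prepared concentrate with no final filtration.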